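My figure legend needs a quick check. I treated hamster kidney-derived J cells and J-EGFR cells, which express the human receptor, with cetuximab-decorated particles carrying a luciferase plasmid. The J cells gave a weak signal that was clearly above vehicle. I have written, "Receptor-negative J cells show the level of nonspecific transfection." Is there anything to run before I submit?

J cells may not be receptor-negative, because cetuximab probably recognizes hamster EGFR despite missing the mouse version. Repeat the transfection in both lines with and without free cetuximab, present from an hour beforehand onward. Titrate from about 80 µg/mL to maximal inhibition. After normalization and vehicle subtraction, each line's blocked reading is its background, and unblocked minus blocked is its receptor-dependent delivery. A reproducible drop in J cells suggests hamster EGFR, though this remains unproven without knockdown or knockout. For now, write "transfection independent of human EGFR."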